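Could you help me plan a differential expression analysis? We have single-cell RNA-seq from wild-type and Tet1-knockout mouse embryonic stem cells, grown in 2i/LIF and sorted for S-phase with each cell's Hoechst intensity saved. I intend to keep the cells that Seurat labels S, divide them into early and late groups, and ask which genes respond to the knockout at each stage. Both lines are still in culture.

A cell's position in S-phase is the fraction of its genome that it has copied, and the transcripts that track this fraction differ between cell systems. Seurat's human tumor markers may leave over half your cells labeled G1, merely because both scores are negative. Its S calls will probably favor early S, so your filter would remove most of the late group.

First, drop that filter. Use the saved Hoechst intensities to define provisional early and late groups.

Second, sequence DNA and RNA from the same cells in both lines, including G1 controls. Call replicated bins from G1-corrected DNA counts, omitting X, abnormal chromosomes and blacklisted regions. Compute 100 × replicated bins / analyzed bins, and retain cells at 10–90%.

Third, select genes that follow this score using generalized additive models, and order your existing cells with a diffusion map of those shared by both genotypes. Experience across lines is thin, so check the order against Hoechst intensity in each.

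Finally, compare genotypes at matched stages, using independent cultures as replicates.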